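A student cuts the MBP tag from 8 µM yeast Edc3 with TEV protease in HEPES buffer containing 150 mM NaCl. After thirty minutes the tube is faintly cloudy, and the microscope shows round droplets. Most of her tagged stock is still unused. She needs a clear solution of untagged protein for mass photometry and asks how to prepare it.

**Question 1. Will adding salt, diluting fourfold and spinning give her that solution?**

It probably will not. Edc3 condensates resist salt and glycerol, and they form below 1 µM. Dilution leaves her at 2 µM, so the spin could discard much of the protein.

**Question 2. What should she add, and when?**

She should add pH-adjusted arginine within an hour of condensation, because day-old droplets need more and may never dissolve fully. She can test 0, 50, 100, 250, 500 and 750 mM on fresh aliquots at equal protein concentration, with high salt and glycerol alongside.

**Question 3. How does she choose a condition and use it?**

Arginine's effect is known from imaging, so she must measure the yield herself. After microscopy, she spins each aliquot and divides the supernatant's Edc3 gel band intensity by that of an equal unspun volume. She keeps the lowest concentration giving nearly complete recovery in every later buffer. That same day, she dilutes just before acquisition, matches residual arginine in the blank and calibrants, and checks the oligomer mass.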